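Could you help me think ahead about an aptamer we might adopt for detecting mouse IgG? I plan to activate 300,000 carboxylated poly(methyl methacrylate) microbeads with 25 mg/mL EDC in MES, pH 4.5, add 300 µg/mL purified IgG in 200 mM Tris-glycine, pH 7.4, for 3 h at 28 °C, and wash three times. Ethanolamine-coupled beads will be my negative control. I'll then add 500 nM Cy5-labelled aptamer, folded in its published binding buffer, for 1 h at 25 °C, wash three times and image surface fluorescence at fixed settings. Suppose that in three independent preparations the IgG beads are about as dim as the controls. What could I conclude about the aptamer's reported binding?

If I imagine wrongly rejecting this aptamer, what would the ethanolamine beads have missed? They show background sticking, but they can't tell me whether IgG ever reached the surface.

That takes me to the coupling buffer. EDC-activated carboxyls react with primary amines, and both Tris and glycine are primary amines. IgG at 300 µg/mL is about 2 µM, supplying roughly 0.2 mM lysine groups against 200 mM buffer. Even allowing for differences in reactivity, I'd expect that roughly thousandfold excess to cap nearly all the sites that don't hydrolyse first. Some IgG might adsorb passively, but I can't count on enough surviving the washes. Both bead types would then be essentially quenched surfaces, and all three preparations would repeat the same failure.

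So I could conclude nothing about the reported binding, because a working aptamer would probably look dim too. I'd exchange the IgG into amine-free buffer such as PBS, activate with EDC and sulfo-NHS in MES at pH 5–6, wash quickly, couple, and only then quench with ethanolamine. I'd confirm loading with fluorescent anti-mouse IgG on both bead types. Only if demonstrably coated beads stayed dim with the aptamer would I begin doubting its binding in this format.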